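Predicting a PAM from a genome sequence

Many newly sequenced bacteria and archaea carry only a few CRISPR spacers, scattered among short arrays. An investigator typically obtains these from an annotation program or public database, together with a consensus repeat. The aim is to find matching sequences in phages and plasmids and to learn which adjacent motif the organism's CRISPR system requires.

Begin by comparing the spacers with each other, because software can mistake part of a short array's repeat for spacer. Such bases make genuine targets fail mismatch filters and can bury the PAM within the presumed target. For each repeat family, align distinct, consistently oriented spacers at their 5′ ends and then at their 3′ ends. Reassign any block of several nearly invariant terminal positions to the repeat, cutting where conservation disappears. One conserved base is insufficient evidence. Confirm that the restored internal repeats agree, and only then search.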